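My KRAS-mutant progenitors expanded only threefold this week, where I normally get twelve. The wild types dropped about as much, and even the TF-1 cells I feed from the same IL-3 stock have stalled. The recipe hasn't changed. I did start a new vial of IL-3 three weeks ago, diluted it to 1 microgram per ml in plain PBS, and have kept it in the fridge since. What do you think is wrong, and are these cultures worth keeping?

Your IL-3 has almost certainly lost activity. At 1 µg/ml without carrier, much of the protein can stick to the tube, and three weeks in the fridge adds to the loss. The stalled TF-1 cells point the same way. A bad vial or lot is next, followed by another shared reagent or mycoplasma.

Reconstitute a fresh vial as the datasheet directs, usually at 100 µg/ml. Keep stocks at 10 µg/ml or more in PBS with 0.1% BSA, freeze small aliquots at minus 80°C, and use thawed ones within a week. Refeed everything today.

To confirm, wash some TF-1 cells, ideally healthy ones, and compare old and fresh IL-3 from 0.01 to 10 ng/ml over 72 hours. Include no cytokine and 2 ng/ml GM-CSF as controls. If only GM-CSF works, change the IL-3 lot. If nothing works, replace the medium and test for mycoplasma.

As for the cultures:

- Keep the TF-1 cells if they rebound within a week, but rethaw if many died, since prolonged starvation can select for factor independence.
- Keep viable progenitors for pilots, but restart for anything quantitative. Low IL-3 may have changed their maturation or selected a subpopulation.

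Flag all experiments fed from that dilution, including those from before growth visibly dropped.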